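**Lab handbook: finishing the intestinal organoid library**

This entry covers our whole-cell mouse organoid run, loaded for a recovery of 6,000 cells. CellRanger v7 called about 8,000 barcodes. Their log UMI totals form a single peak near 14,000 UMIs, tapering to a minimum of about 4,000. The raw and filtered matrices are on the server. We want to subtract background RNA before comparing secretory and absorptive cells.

These data arise when a suspension is divided into droplets, each enclosing some free RNA from broken cells and occasionally an intact cell. Droplets with cells usually yield many UMIs, while empty ones yield few. When CellRanger accepts many empties, they show up as surplus calls in a separate low peak and can inflate SoupX's estimate severalfold. That is when we cap calls with `--force-cells` and trim at the trough.

This library has one peak, and even its smallest barcode holds about 4,000 UMIs. The suspect population is absent, so follow the standard steps.

1. **Keep the automatic calls.** The extra recovery probably reflects an imprecise loading count, and a cap would throw away real cells.
2. **Apply normal quality checks.** Review mitochondrial fractions and likely doublets, since ample UMIs do not guarantee a healthy single cell.
3. **Cluster the cells.** SoupX needs groups in which particular markers should be silent, such as enterocytes for Paneth cell genes.
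4. **Load the cell counts, cluster labels and whole raw matrix into SoupX.** The uncalled droplets tell it what the free RNA contains.
5. **Run `autoEstCont`.** It roughly divides misplaced marker counts by the product of a cluster's total UMIs and those markers' ambient share, giving the contaminating fraction.
6. **Read the estimate before using it.** Values within 0–10% are typical of whole cells. Investigate anything far above that, because an overestimate removes true expression.
7. **Run `adjustCounts` and review familiar genes.** Lyz1 should stay strong in Paneth cells and weaken elsewhere, which indicates sensible subtraction.
8. **Save the estimate and histogram with the corrected counts.** The next analyst can then see why the default calls were accepted.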